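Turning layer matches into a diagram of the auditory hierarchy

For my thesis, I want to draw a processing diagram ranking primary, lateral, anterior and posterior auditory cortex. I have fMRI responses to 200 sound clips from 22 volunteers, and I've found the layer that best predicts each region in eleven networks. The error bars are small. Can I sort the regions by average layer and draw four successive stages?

Each step in that diagram needs to survive a change of metric. Small error bars show that your procedure is repeatable, but another defensible procedure could place the regions elsewhere with equally small ones.

Keep your cross-validated regression and add representational similarity analysis (RSA). Build matrices of one minus the Pearson correlation between sound-evoked patterns, then find the layer whose matrix best matches each volunteer's region by Spearman correlation. RSA penalizes surplus network features that regression can simply weight away.

Using only networks that beat a filterbank baseline, put both sets of winners on the scale (index − 1)/(number of layers − 1), averaged over volunteers. Correlate the two sets across network-region pairs, and judge that against each metric's agreement between halves of your sample. A large shortfall means the metric is shaping the answer. How large it will be for your sounds has to be measured, since the evidence comes from a narrow range of data.

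Next, test each regional difference with a paired signed-rank test across networks, once per metric, and confirm that permuting weights within layers removes it. Draw only the steps both support. You may end up with primary cortex followed by one unordered group, and even that won't establish shared computation.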